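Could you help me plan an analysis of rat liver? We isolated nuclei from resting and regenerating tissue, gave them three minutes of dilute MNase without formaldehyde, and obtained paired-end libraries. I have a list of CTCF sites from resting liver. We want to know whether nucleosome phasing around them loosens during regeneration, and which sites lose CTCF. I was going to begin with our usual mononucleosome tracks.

I would rebuild those tracks first. With such a mild native digest, occupied CTCF sites can release pieces around 122–137 bp, which a mononucleosome filter may partly count as nucleosomes.

Give those pieces their own track. Measure phasing with 162–188 bp fragments, whose leftover linker distinguishes them from the central material, and sacrifice the 138–161 bp reads.

Other groups have obtained mixed results, and these sizes may not transfer to liver. Plot length against midpoint offset from the motif in resting tissue, then place the lower nucleosome limit above the central cluster.

Use the same limits for similarly digested livers. Bin midpoints at 10 bp, smooth across three bins and scale each track to its regional mean. Group sites by resting central signal and follow both tracks in those groups during regeneration.

To establish CTCF loss, you will need CTCF ChIP from both states. A shrinking central peak between intact arrays might instead reflect fragile nucleosomes. Test that with H3 ChIP after mild and heavier digestion, looking for central H3 that declines.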